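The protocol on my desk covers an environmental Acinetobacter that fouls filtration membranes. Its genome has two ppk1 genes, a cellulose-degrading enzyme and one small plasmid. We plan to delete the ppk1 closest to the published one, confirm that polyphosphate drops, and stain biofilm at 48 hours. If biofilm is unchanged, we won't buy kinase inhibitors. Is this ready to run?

The decision covers an enzyme family, but the experiment removes one member. A fall in product shows that the missing member feeds the total pool. It doesn't show that the remaining member is irrelevant to the trait.

Here the polyphosphate assay would reassure me while the other PPK1 kept working, and we could pass over a useful inhibitor. In A. baumannii, PPK1B loss can deplete polyphosphate without touching biofilm, whereas PPK1A loss reduces biofilm with little change in polyphosphate. The reason is unknown and other labs report mixed results, so for our species this is only a suspicion to test.

It isn't ready, because a depleted knockout with normal biofilm couldn't exclude the family. I'll search by protein similarity for further copies and for PPK2, then delete each separately. Every mutant gets both assays, even if its polyphosphate looks normal. If none loses biofilm, I'll combine the deletions, and if one does, I'll complement it. We decide about inhibitors once every copy is covered.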